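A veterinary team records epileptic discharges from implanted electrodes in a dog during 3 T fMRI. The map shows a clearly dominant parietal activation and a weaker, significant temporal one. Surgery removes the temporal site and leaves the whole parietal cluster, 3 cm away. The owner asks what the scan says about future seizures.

Implanted contacts weaken nearby fMRI signal, so the true focus may rank second.

**Does the surviving peak predict failure?** It does not. Check every significant cluster against the cavity. Because a weaker one was removed, report the map as indeterminate, without promising success.

**What would suggest failure?** Removal of no significant cluster would. Mixing cases like this dog's into that group adds false alarms.

**Does this hold in dogs?** That is uncertain, since even human evidence is sparse and mixed across labs. Check by following the two groups' outcomes separately.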